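Does a marker keep its meaning outside the setting where it was validated?

In retinal organoids lacking RB1, the ganglion neuron marker SNCG also appears in dividing cone precursors. Counting stained cells therefore suggests that ganglion neurons are multiplying, even as their share shrinks.

In meiotic yeast, release of the protein Cdc14 normally announces chromosome separation. In certain checkpoint mutants it often comes beforehand, for reasons still unknown, so separation is scored prematurely. Both markers take in cells that don't belong.

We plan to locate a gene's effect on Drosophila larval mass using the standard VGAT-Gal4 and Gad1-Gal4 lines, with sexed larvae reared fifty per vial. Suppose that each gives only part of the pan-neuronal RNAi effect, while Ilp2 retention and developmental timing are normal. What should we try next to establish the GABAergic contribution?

These labels are also being trusted unverified, so other cells' effects could pass as the intended population's. Like SNCG, each driver may cover a mixture, and simply strengthening RNAi could make separate sites look like one GABAergic requirement.

The larval patterns do differ, and neither is wholly GABA-positive. Only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs), so similar deficits needn't share a source.

1. Test Ilp2-Gal4 knockdown despite normal Ilp2 retention.
2. Subtract IPCs from VGAT-Gal4 using Ilp2-LexA and LexAop-Gal80. Verify protection by staining, and look for rescue.
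3. If Ilp2-Gal4 acts partially, combine it with Gad1-Gal4. Approaching the pan-neuronal effect would support additive sites.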